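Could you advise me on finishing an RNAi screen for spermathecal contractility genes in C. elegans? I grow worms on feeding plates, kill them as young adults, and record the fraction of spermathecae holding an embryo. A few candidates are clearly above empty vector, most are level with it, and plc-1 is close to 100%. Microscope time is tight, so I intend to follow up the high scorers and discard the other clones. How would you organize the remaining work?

Normal occupancy in worms that were crawling until death can coexist with failure of most transits in immobilized worms. Body movement may help expel embryos, so keep those clones.

1. Advance genes with raised occupancy or embryo fragments.
2. Reserve microscope time for the others, beginning with paralogs and pathway partners of hits. List any you cannot film as unresolved.
3. Hold live young adults on 5% agarose pads with 0.05 µm polystyrene beads. Capture the first ovulation by DIC at one frame per second, stopping at exit or 30 minutes. Fix the mounting if controls do not almost always finish.
4. Start with five animals per gene, and go to ten or more if anything looks abnormal.
5. Count every unfinished transit as a failure. Compare with identically mounted controls by Fisher's exact test, and compare entry, dwell, and exit times.
6. Discard a clone only when both its count and its movies are normal.

Evidence for such misses is thin, so your movies will have to show how common they are in your set. Report them as defective under immobilization, because mounting itself might contribute.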